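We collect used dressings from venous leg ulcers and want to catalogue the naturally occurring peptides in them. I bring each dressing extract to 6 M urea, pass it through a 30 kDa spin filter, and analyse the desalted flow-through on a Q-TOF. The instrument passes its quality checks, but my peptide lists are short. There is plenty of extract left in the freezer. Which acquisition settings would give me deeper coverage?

Best answer: Most people would first lengthen the gradient or inject more, but neither can retrieve peptides that never reached the flow-through. Filtration in urea alone recovers wound peptides poorly. Adding RapiGest or trifluoroacetic acid (TFA) beforehand increases identifications, probably by reducing binding to large proteins or the membrane, although that explanation is untested. Start again from your frozen extract.

1. Adjust three aliquots of one extract to 280 µg of protein in 100 µL each, since dressing extracts vary widely in concentration.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Include RapiGest at 0.05% final in one and TFA at 0.1% final in another. The third is your control.
3. Let them stand for 30 minutes at room temperature.
4. Rinse 30 kDa regenerated cellulose filters with buffer, load them, and spin for 30 minutes at 10,000 g. Wash each with 100 µL of its own extraction buffer and combine the wash with its filtrate.
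5. Run about 22 µL of each on a 10–20% Tricine gel alongside 1 µL of unfiltered extract, and silver-stain it. A fuller additive lane means your preparation was holding you back.
6. Add 5 µL of 10% formic acid to 80 µL of each filtrate, desalt on StageTips, and run LC-MS/MS undigested.
7. Search with nonspecific cleavage, allowing methionine oxidation and deamidation, at a 1% false discovery rate.
8. Pick the buffer with the most unique peptides. Protein totals can look alike even when peptide coverage differs.

Split one preparation across two filters as well, and repeat injections before calling anything absent. The evidence for this recipe is limited and does not establish absolute recovery, so let your control show the gain on your Q-TOF. Meanwhile, label your existing lists as what urea alone recovered.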